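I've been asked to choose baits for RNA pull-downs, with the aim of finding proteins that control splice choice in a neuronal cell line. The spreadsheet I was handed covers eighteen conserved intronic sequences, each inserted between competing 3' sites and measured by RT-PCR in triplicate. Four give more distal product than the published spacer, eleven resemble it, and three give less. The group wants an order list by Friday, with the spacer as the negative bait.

My whole list depends on that spacer being inert. If it was screened only for exonic elements, it could carry an intronic suppressor of the proximal site. Then the eleven might be active, the three might be inert, and my negative bait might capture the very proteins we want.

So I need a baseline before ordering. I'll screen the spacer and six to nine unrelated, length-matched controls, junctions included, against exonic enhancers, exonic silencers and complete families of conserved intronic motifs. Since some active sequences match nothing, I'll also transfect them all in triplicate and compute distal / (distal + proximal).

I'll reclassify a control only if it has a motif and shifts accordingly, noting the change and showing unexplained outliers. Then I'll test candidates against the remaining controls' average at p below 0.01, weigh effects against the spread between controls, and prioritize suppressors that also exceed the most suppressive one.

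The negative bait should come from the middle of that panel. On Friday I'll list the eleven as unresolved.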